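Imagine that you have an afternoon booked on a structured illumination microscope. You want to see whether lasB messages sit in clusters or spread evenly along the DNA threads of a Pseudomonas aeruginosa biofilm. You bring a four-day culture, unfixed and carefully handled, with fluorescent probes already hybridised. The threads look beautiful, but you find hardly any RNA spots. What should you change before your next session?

Change the preparation, because better optics cannot reveal a probe that never bound. The message is tied up with the thread's own DNA, probably as a hybrid. You have to sacrifice a little thread to see it.

So take four dishes, and give them 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I in Tris buffer with magnesium and calcium. Leave them for half an hour at 37°C. Then rinse, equilibrate in 40% formamide with 1× SSC, probe overnight at 37°C, wash and stain the DNA.

Which dish do you want? You want the least digested one with convincing spots on continuous threads, probably one of the top two doses. Treat your knockout and scrambled controls the same way, or their darkness tells you nothing.

Remember that this rests on a handful of transcripts, so check it with every enzyme batch. And be careful about those clusters. You see only the RNA you uncovered, so ask whether the pattern changes with dose, and keep the zero dish to show the original architecture.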